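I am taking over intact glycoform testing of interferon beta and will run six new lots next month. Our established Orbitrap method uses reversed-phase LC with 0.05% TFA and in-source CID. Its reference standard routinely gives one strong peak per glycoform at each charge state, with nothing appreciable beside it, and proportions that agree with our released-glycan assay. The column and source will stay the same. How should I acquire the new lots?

The telling detail is that your standard already gives single, strong glycoform peaks with TFA present and in-source CID switched on. Troublesome TFA adducts would appear as satellites at multiples of 113.993/z above each parent, where z is the charge, and you have none of consequence.

Such adducts do split and crowd the spectra of intact human chorionic gonadotropin, and in-source CID can leave them untouched even at maximum voltage. There, minimum-energy All Ion Fragmentation removes most of them, and adding a switch to 0.05% difluoroacetic acid removes nearly all, at some cost in separation. However, that failure of in-source CID is known from one setup, and the mode does work for some other glycoproteins.

Your own spectra show that your conditions work. Agreement with the released-glycan assay also argues against meaningful glycan loss in the source. Changing the mode or acid would solve no problem and would complicate comparison with earlier lots.

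Run the reference standard as usual, and acquire all six lots with your existing TFA and in-source CID method.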